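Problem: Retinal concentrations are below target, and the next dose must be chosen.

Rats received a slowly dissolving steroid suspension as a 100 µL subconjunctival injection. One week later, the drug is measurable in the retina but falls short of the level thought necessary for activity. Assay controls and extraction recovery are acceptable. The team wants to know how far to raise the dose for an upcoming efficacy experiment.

The usual fix is to inject more suspension, but wider spread may increase loss to conjunctival vessels and lymphatics. Concentrating the existing dose can raise retinal levels severalfold, so try that first. Calculate minimum volume as dose ÷ (drug loading fraction × maximum injectable solids concentration), confirm reproducible delivery by assaying the needle output, and inject posteriorly. Evidence for the gain is limited, so compare against 100 µL, changing only the saline. Then choose the efficacy dose from retinal levels measured at the volume you will actually use.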